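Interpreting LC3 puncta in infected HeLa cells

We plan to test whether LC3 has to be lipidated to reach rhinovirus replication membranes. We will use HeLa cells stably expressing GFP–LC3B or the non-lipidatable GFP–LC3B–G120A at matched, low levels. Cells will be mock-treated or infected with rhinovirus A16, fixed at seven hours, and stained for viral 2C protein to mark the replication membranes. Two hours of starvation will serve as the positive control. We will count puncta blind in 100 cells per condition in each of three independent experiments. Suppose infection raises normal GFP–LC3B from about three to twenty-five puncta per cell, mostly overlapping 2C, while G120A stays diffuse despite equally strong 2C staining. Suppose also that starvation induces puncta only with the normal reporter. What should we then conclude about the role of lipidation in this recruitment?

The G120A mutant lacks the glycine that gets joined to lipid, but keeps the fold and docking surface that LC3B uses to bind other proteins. It could therefore still be recruited by protein binding, but would it get the chance in these cells? Both lines make their own untagged LC3, which can be lipidated normally. If sites on the replication membranes are limited and favor the lipidated form, that invisible pool could fill them and leave a weakly expressed mutant in the cytosol. You would see the same images whether lipidation was essential or merely an advantage. Matched expression and equal 2C staining don't remove that competitor, and starvation only shows how the reporters behave on autophagosomes.

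I would conclude that G120A is not recruited in cells that can lipidate their own LC3, and leave the requirement unresolved. To settle it, compare both reporters in ATG5 knockout cells and their parental line, confirming by immunoblot that the knockout lacks LC3-II. Give each its own mock baseline, since knockouts accumulate p62 aggregates. If infection draws both reporters to 2C in the knockout, lipidation is dispensable. If the 2C sites form but recruit neither, you have support for a requirement.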